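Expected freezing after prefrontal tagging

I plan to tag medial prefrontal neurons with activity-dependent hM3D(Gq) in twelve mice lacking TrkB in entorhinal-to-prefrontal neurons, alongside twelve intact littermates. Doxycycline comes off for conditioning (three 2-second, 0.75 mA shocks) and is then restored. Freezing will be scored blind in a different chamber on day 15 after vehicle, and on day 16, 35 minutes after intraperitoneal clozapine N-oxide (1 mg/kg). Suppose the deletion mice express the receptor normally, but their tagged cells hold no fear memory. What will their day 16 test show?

On day 16, clozapine N-oxide should excite the tagged neurons in both groups, since receptor expression is normal and 35 minutes is within the drug's effective window. If those neurons hold no fear memory in the deletion mice, any added freezing must come from another source.

One candidate is immobility caused by the treatment itself. Some clozapine N-oxide is converted to clozapine, which is sedating at sufficient doses. To mimic recall, however, it would need to abolish movement for an appreciable share of the session. At 1 mg/kg, the small amount of clozapine formed is unlikely to do that in mice. Exciting prefrontal neurons could also alter behaviour without recall, but the receptor is confined to a sparse, activity-tagged population, and driving such a population does not ordinarily cause behavioural arrest. Neither mechanism is likely to produce substantial freezing here.

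A second consideration is the baseline. Three 0.75 mA shocks can produce some generalised fear in a different chamber two weeks later, and the deletion mice may retain memory in other circuits. Their freezing therefore need not be zero. The vehicle session measures this background, and although it always comes first, one unshocked exposure should cause only modest habituation or extinction. That would tend to lower day 16 freezing slightly, and the intact littermates undergo the same sequence.

The deletion mice should therefore show low freezing on day 16, about the same as after vehicle on day 15 or slightly less, with no meaningful drug-induced increase. Intact littermates should show an increase if their tagged cells do carry the memory. The informative comparison is the change from vehicle to drug between the two groups, with a rise in the intact mice confirming that the stimulation was capable of eliciting recall.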